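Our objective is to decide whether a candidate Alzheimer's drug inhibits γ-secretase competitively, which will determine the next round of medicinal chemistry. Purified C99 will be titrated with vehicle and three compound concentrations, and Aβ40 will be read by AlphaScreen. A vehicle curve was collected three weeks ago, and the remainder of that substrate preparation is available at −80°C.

The economical approach would be to thaw the remaining substrate, collect the compound curves and compare their Km values with the existing control. That would confound treatment with storage. C99 frozen for weeks can support strong saturated activity yet yield irregular signals at low concentrations, probably because Aβ aggregates connect donor and acceptor beads. A Km shift could be created or concealed. This effect is known only qualitatively, from one laboratory, so no numerical correction is available.

We will instead proceed as follows.

1. Each experiment will begin with a new C99 purification, and all four curves will start side by side immediately after neutralization and quantification.
2. Samples will be read promptly against standards containing matched C99.
3. Because synthetic standards do not reveal the artifact, low-substrate reactions from every condition will be serially diluted. Measured concentration multiplied by dilution factor must be constant within replicate error. If no range qualifies, the experiment will be repeated from purification.
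4. Validated curves will be fitted to v = Vmax[S]/(Km + [S]). A rising apparent Km with unchanged Vmax will be considered consistent with competition.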